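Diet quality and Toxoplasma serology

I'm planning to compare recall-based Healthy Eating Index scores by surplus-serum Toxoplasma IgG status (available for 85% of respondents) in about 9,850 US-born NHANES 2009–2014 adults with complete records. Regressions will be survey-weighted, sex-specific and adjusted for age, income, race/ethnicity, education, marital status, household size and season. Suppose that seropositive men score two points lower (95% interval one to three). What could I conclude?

The obvious reading is that seropositive US-born men have slightly poorer diets than otherwise similar seronegative men.

Could excluding people without leftover serum or complete records have created that gap? It would not be enough for them to be heavier, eat worse or be infected more often. Inclusion would have to depend on diet and serostatus jointly, beyond your covariates. Serum is available for 85%, so, assuming similar seroprevalence, seropositive men in the missing 15% would need to score roughly 11 points higher than their seronegative counterparts to cancel the difference. That is implausible when leftover serum depends mostly on the blood draw and other assays' needs. Nor is there an evident reason for such a reversal among men with incomplete records.

The reading holds. Among US-born men, seropositivity is associated with an adjusted score about two points lower on the 100-point scale (95% interval one to three). Report it as a small cross-sectional association, without assigning a causal direction.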